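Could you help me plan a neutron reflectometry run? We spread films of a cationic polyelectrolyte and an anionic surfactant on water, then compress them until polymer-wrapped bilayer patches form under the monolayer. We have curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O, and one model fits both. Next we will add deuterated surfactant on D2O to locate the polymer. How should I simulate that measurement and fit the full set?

Share the monolayer across all three contrasts, but give each its own patch coverage, with zero allowed. A fully shared model assumes that isotopes leave assembly unchanged. Yet coverage near 40% in your first two contrasts can become undetectable in the third.

Simulate the new contrast first with only the monolayer and its bound polymer, removing both the bilayer and the polymer beneath it. Then, for every contrast, step coverage from zero to beyond your current estimate. Deuterated bilayer nearly matches D2O, so the new curve will detect patches mainly through their polymer.

When fitting, share the chain, headgroup and bound-polymer parameters, with equal moles of chains and headgroups. Share the extended layers' thicknesses too, but free their volume fractions by contrast. Try this before altering the bound polymer to suit one curve, and keep the separation only if it clearly beats the fully shared fit.

Report a zero as "no extended structures resolved". The evidence for isotope effects is limited, so check with repeat films and ellipsometry on each composition.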